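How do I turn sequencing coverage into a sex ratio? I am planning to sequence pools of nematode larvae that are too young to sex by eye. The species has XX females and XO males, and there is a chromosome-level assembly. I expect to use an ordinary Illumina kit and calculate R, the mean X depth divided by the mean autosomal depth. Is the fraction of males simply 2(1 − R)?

Applied straight away, that formula could count males that aren't there. Single *Strongyloides ratti* infective larvae are all female, yet their ratio averages about 0.7 in PCR-amplified Illumina libraries, which your calculation would turn into 60% males. The evidence for that size is narrow, and labs don't all see the same thing. Whether it applies to pools or to other species is an open question, so test your own setup.

Sequence known females at the same life stage with the same kit, even if it is PCR-free. Measure their ratio, b, overall and within bins of equal GC content. A deficit that disappears within bins points towards GC bias, while one that remains calls for a look at your mapping.

The adjusted male fraction is 2(1 − R/b). It is algebraically sound whatever causes the deficit, as long as the sexes share the bias and yield equal DNA per individual, but its performance on real pools remains to be shown. Try it if your females fall short of 1, and stay with your original formula if they don't.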